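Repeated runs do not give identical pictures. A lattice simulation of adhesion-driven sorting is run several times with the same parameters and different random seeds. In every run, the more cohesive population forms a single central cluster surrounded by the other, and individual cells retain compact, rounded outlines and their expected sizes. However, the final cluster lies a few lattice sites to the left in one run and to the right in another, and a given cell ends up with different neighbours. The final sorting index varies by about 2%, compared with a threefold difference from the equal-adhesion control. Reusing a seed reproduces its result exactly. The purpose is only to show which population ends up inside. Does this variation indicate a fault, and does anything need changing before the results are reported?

No, this is normal behaviour for a stochastic simulation, and the model needs no changes. Each seed produces a different sequence of lattice updates, so cells take different paths and acquire different neighbours. Adhesion determines which population ends up inside, but does not fix the cluster at an exact position.

Your checks already support the conclusion. The same population is inside in every run, cells keep sensible shapes and sizes, and the 2% variation is tiny beside the threefold difference from the control. Exact reproduction with a reused seed also shows that the randomness is under control.

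For the report, I would include:

- A representative final image beside the equal-adhesion control, taken at the same simulation time.
- The sorting index for each run, with the mean and standard deviation for each condition, treating each run as one replicate.
- The number of runs, stating that the more cohesive population finished inside in all of them.
- The parameters, initial arrangement, boundary conditions, run length, software version and seeds, so that others can repeat the work.

Choose the illustrated run from near the median sorting index, and note in the caption that exact cell positions vary between seeds. The results are ready to write up.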